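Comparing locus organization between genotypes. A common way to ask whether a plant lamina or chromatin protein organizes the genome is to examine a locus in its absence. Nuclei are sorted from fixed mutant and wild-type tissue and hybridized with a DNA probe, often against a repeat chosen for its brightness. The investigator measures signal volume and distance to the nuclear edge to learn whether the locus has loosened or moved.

Choose the fixation using both genotypes, because formaldehyde treatment that works in wild type can eliminate a mutant's signal despite high copy number. Compare 0.1%, 0.3% and 1% at constant time and temperature, counting the fraction of intact nuclei with signal. Use a single concentration that preserves nuclear outlines and the usual wild-type pattern while giving high, comparable detection. For Marchantia NMCP mutants, begin at 0.1%. This working value rests on qualitative evidence from one repeat with an antibody-detected probe, so other species, loci and probe types need their own pilot.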